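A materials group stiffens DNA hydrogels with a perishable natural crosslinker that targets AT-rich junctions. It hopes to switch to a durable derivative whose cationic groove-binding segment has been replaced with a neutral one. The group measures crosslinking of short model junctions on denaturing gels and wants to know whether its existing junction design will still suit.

Rank AT-rich and GC-substituted junctions separately for each reagent, using crosslinked intensity over total intensity under matched, subsaturating conditions. At low occupancy and conversion, with similar reaction chemistry, yield tracks affinity. Let S be the scaffold's own AT-to-GC preference ratio. If the cation strengthens AT binding A-fold and weakens GC binding B-fold, the parent's ratio is S × A × B. Removal leaves S, which can lie well below one, reversing the preference and leaving existing junctions barely crosslinked. This model is plausible but little tested, so keep the design only if measured rankings agree.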